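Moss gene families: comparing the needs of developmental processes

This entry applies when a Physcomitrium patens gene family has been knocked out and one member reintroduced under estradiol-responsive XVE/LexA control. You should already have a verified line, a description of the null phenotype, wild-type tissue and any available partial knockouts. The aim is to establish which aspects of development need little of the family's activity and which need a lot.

1. **Concentrate the doses below 1 nM.** Prepare solvent alone and 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM β-estradiol. This choice matters most, because all stages of rescue can fit within this span, and a logarithmic series skips states lying twofold apart.

2. **Add 5 nM and 1 µM plates.** Maximal induction varies by line, so never record a plateau or failed rescue without both. If 1 µM gives more transcript or better rescue, titrate from 1 nM up to it.

3. **Start from protoplasts.** Preculture with inducer, initially about 1 nM, since null tissue may yield none. Allow two days of regeneration before transfer.

4. **Run controls.** Solvent-only colonies must regain the null phenotype, excluding carryover. Wild type must be unaffected across the series, excluding effects of the treatment itself.

5. **Score twice.** Record cell shape, subapical cell length and caulonema frequency after five days. Transfer to matching ammonium-free plates and assess gametophores at four weeks. Include liquid cultures where possible, as they can reveal rudimentary gametophores at lower doses.

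6. **Rank processes by the lowest dose restoring each.** Phenotypes can differ clearly while transcripts remain too scarce for RT-qPCR to separate.

7. **Measure expression against the entire family.** Fraction restored = transgene transcript abundance ÷ summed wild-type abundance of all members. Even full induction may supply only part of what was deleted.

8. **Compare with partial knockouts.** They provide independent examples of reduced activity. More caulonemata than in wild type can signal incomplete rescue.

9. **Recalibrate for every gene and insertion site.** Evidence for these doses is limited to one construct in one laboratory, so recentre with twofold steps as needed. Check transcripts before blaming poor growth on weak induction, because overexpression can also disrupt development, even at 1 nM.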